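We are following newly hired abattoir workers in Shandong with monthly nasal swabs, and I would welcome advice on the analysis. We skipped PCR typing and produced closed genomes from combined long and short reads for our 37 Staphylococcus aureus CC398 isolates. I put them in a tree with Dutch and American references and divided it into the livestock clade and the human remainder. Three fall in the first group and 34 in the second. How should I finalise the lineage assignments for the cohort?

Add Chinese animal genomes to that tree before assigning anything. China has a separate animal-adapted CC398 clade, including pig MRSA, outside the classic livestock branch. Your two-way division puts it in the human remainder, just as the canonical SNP assay would, however good the assemblies are.

1. Gather regional animal, farm worker and patient genomes alongside your international references. Keep methicillin-susceptible isolates, since they make up most of the regional clade.
2. Realign the core genome, mask recombination and rebuild the tree with branch support.
3. Extract the three canonical SNPs, using them solely to mark the classic livestock branch.
4. Annotate every clade with host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak.
5. Assign by supported membership. Classic livestock isolates have livestock SNPs and usually tet(M). Regional livestock isolates have human SNPs, group with animal isolates and lack a complete immune evasion cluster. Human-associated isolates have human SNPs, group with human isolates and generally keep that cluster. Leave anything else unresolved.
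6. Inspect regional candidates for tet(L), aac(6')-aph(2'') and erm(B). Your closed genomes will show whether they share an island, as they often do. Some isolates also carry fexA. In MRSA, a cassette partly resembling type IX adds support, whereas Chinese hospital CC398 MRSA typically carry a truncated type V.
7. Derive local markers from farm and hospital collections of the same period. Retain genes found in at least 70% of both isolates and sequence types in one setting and under 30% of both in the other. Farm markers may largely reflect CC9.
8. Check that hosts and gene content agree across each clade, without letting one gene decide.

Few farm CC398 MRSA have been sampled, so I cannot predict how many of your 34 will move. Sampling incoming pigs would strengthen the references and help assess workplace acquisition, which ancestry alone cannot prove.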